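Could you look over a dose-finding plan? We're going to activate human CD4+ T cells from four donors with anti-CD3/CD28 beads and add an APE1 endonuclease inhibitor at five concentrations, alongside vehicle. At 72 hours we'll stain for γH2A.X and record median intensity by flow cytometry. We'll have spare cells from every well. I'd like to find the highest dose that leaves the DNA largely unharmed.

Choose the dose from direct lesion measurements, since γH2A.X alone could pass a harmful one. Healthy dividing T cells can stain brightly, and mouse T cells with the enzyme deleted can stain less while accumulating abasic sites. Labs disagree on that direction, and it isn't established for inhibitors or human cells, so test it in your cultures.

1. Label the cells with a division dye, and keep unstimulated and activated vehicle controls for each donor.
2. At 24 and 72 hours, extract DNA from each condition and quantify abasic sites with an aldehyde-reactive probe, using equal DNA amounts and a standard curve.
3. Measure annexin V and cleaved caspase-3 in parallel samples.
4. Compare γH2A.X in live treated and vehicle cells at both times, first overall and then matched for division number and DNA content. A drop that disappears with matching mainly reflects cycling.

Take forward the highest dose at which abasic sites and apoptosis both stay near the same donor's vehicle values.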